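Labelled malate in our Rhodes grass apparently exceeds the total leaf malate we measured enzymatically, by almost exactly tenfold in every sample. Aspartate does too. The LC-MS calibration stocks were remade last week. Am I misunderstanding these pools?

Your understanding is fine: labelled malate cannot exceed total malate. A constant tenfold excess in two metabolites points to the new calibration stocks. Standards ten times weaker than their stated concentration would make every sample read ten times too high, and one wrong dilution of a mixed standard would affect both compounds.

The quickest check is to compare raw standard peak areas from before and after last week, ideally relative to an internal standard. Then run the new malate stock through your enzyme assay, or inject it beside an old or independently weighed one. If it is weak, remake it and requantify the existing runs using the verified concentration. You shouldn't need to extract again.

If the stocks are right, look for a tenfold slip in the concentrations entered in the software, the extract dilution factor or the internal standard amount. After that, check the enzyme assay calculation with a known standard, and confirm that both methods use the same weight basis. Counting 13C atoms instead of molecules could give at most fourfold.

Compare the sum of all isotopologues, including the unlabelled one, with the enzymatic total, since those should agree. The real error may exceed tenfold if only part of the pool is labelled. Your fractional enrichments are unaffected by a calibration scaling error.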